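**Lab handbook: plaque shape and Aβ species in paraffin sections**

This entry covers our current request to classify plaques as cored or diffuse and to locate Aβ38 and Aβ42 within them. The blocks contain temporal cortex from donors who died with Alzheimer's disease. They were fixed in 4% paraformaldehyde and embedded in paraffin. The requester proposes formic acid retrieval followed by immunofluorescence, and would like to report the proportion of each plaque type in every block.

Paraformaldehyde followed by formic acid is a concern in APP knock-in mouse brain, where it can make plaques look diffuse and smear or hide Aβ38. That material calls for Bouin's or Davidson's fluid and a comparison of fixatives. These blocks are human, and human plaques tolerate the routine treatment, so proceed as proposed.

1. **Use the existing blocks.** There is no reason to seek differently fixed tissue. Record the fixation time and post-mortem interval, as for any autopsy sample.
2. **Cut serial sections at about 6 µm.** Keeping them in order allows larger plaques to be followed across stains.
3. **Dewax in xylene and rehydrate through graded ethanol.** Residual wax causes patchy labelling.
4. **Apply 98% formic acid for four minutes in a fume hood, then wash thoroughly.** This exposes epitopes in aggregated Aβ. Leave one adjacent section untreated for step 7.
5. **Block, then stain one section with an N-terminal Aβ antibody and double-label another for Aβ38 and Aβ42.** The first outlines deposits, and the second locates the two species. Detect them with suitable fluorescent secondary antibodies.
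6. **Include a known positive section and one without primary antibody.** These reveal failed staining and background, including the lipofuscin fluorescence common in aged brain.
7. **Stain the untreated section with thioflavin S.** This confirms dense cores. Formic acid is omitted because it disrupts the fibrillar structure that the dye binds.
8. **Image with constant settings and score against written criteria.** Sample fields systematically so that conspicuous plaques are not favoured. Count vascular amyloid separately.
9. **Report the proportions as observed.** Divide the count of each type by all plaques scored in that block. Diffuse plaques are a recognised feature of human Alzheimer's cortex, and with satisfactory controls they can be read as real deposits.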